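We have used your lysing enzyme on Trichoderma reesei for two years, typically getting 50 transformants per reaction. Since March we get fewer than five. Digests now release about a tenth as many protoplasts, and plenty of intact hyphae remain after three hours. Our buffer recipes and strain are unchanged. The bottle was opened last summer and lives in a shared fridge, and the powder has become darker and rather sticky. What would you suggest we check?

The enzyme has most likely absorbed moisture and lost activity. Dark, sticky powder is typical of condensation from opening a cold bottle, and poor digestion would explain your tenfold drop in both protoplasts and transformants. I'd replace it, since drying won't restore it.

To confirm, split one batch of young mycelium between old and fresh enzyme at your usual concentration, and count protoplasts hourly for three hours. If only the fresh enzyme works, you have your answer. If both are poor, check these in order:

- The mycelium may be too old or clumped, which makes the walls resistant. Use fresh conidia and harvest after about 14 to 18 hours.
- The buffer may be off despite an unchanged recipe. Remake it and measure the pH, usually about 5.6 with 1.2 M sorbitol.
- The incubator may have drifted, so check that it holds 28 to 30°C.

If fresh enzyme still fails, send us both lot numbers and your counts so we can investigate.

While you wait for a replacement, doubling the old enzyme and pooling digests may get you through. Adjust to your usual protoplast concentration, and avoid much longer digestions, which can reduce regeneration.

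Divide the new bottle into small, tightly sealed portions and store them with desiccant at the label temperature. Let each reach room temperature before opening, and dissolve it on the day.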